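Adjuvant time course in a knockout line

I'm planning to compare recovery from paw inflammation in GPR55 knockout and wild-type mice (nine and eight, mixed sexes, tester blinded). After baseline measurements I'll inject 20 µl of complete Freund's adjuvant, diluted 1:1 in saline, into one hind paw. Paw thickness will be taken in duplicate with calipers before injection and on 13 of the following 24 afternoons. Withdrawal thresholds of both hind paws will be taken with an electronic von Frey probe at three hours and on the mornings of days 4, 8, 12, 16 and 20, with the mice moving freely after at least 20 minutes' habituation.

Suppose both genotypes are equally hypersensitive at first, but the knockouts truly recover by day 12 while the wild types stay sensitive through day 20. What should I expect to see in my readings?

I'm picturing the experiment as the mouse meets it. It is restrained and injected, and its paw becomes swollen and tender over the next few hours. On many afternoons afterwards it is picked up briefly and has that paw measured. Could this handling engage its own pain suppression enough to hide the difference between genotypes?

For that to happen, the analgesia would have to last until von Frey testing and be strong enough to lift the wild types nearly to baseline. Analgesia from brief restraint generally fades within minutes to an hour or so. Here the mouse has a whole night in its cage before a morning test, then at least 20 minutes to settle, and it is unrestrained when probed. The three-hour reading is closest to a stressful event, but it is still well clear of the injection and doesn't decide the recovery comparison.

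I also wonder whether repeated caliper contact could keep the paw sore. Gentle measurements are a small insult beside a persistent adjuvant depot, and both genotypes receive them, so I wouldn't expect them to erase a true recovery.

I'd expect the readings to follow the biology you describe. Injected-paw thresholds should fall similarly in both genotypes at three hours and remain low on day 4, with the groups perhaps separating by day 8. Knockouts should be near baseline on days 12, 16 and 20, while wild types stay below it. The opposite paws should change little. The injected paws may remain thick in both groups, since hypersensitivity can resolve before swelling does.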